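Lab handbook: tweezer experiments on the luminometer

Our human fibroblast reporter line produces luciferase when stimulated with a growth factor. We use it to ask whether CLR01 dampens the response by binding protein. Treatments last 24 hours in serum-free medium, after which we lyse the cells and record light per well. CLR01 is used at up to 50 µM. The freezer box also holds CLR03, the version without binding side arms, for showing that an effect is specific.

1. Qualify CLR03 before copying the CLR01 doses across the plate. It can impair fibroblast viability above 16.7 µM in this medium, where 50 µM CLR01 is normally harmless. Sick control wells give less light, making real inhibition look nonspecific.
2. Titrate both stocks under reporter conditions, including several doses from 15 to 50 µM, because the quoted limit is tentative. Record nuclei as well as MTT, which only measures metabolism.
3. Label each stock with its highest dose that preserves 90% of vehicle viability, since the limits may differ. Until then, cap CLR03 at 16.7 µM.
4. Run equal doses within both limits, such as 7.5 and 15 µM, because only these test specificity fairly.
5. Read higher CLR01 doses against vehicle, with a viability plate alongside. Mark their cavity dependence as untested, because they have no matched control.
6. Reduce CLR03 if its wells lose both light and cells. Per-cell normalization cannot undo stress, and adding serum may inactivate CLR01.
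7. Requalify after changing cells, medium, duration or batch, as tolerance may shift.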